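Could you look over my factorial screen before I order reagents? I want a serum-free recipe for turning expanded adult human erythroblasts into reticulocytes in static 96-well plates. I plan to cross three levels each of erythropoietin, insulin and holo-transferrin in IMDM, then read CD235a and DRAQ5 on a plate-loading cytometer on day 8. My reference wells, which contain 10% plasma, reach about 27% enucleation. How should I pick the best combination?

Make the basal medium your first factor. IMDM's unphysiological nutrient and salt levels can hold back every well, including your plasma reference, and your design would never reveal it. Human plasma-like medium (HPLM) should give about twice the enucleation and more cells. That rests on one laboratory's experience, so test it directly.

1. Cross IMDM and HPLM with three cholesterol sources: 2% human serum as a benchmark, 10 µg/mL low-density lipoprotein, or 2.5 µM cholesterol solubilized with 0.1 mg/mL methyl-β-cyclodextrin. Without cholesterol, viable counts fall within three days.
2. Fix erythropoietin at 3 U/mL and holo-transferrin at 500 µg/mL. These complete the HPLM recipe, so drop insulin.
3. Run at least three donors through all six conditions at one density, feeding on days 3 and 6.
4. Rank wells on day 8 by viable count × CD235a-positive, DRAQ5-negative fraction ÷ input cells. Exclude free nuclei smaller than about 7 µm, and confirm the leaders on cytospins.

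Expect serum-free HPLM yields to match or fall slightly below the serum benchmark.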